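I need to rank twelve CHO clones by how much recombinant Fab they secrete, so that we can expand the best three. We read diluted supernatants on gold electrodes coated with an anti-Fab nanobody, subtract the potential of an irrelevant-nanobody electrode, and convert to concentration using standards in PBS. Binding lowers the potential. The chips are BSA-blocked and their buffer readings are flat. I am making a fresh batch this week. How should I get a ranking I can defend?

Each of your values arises from two surfaces meeting a mixture of Fab and host-cell proteins. Even with BSA on it, the control can climb in potential after meeting proteins that subsequently wash away. Since binding lowers your signal, subtracting that climb looks like extra Fab, and a clone shedding more host protein could outrank a better producer. Flat buffer readings cannot reveal this, and the true signal may be only ten millivolts or so.

Prepare the new batch as follows:

1. Attach the nanobodies in buffer containing 0.1% BSA. Rinse in the same buffer, then in 1× PBS.
2. Leave every sensing and control electrode in **10 nM lysozyme (about 0.14 µg/mL) in 1× PBS overnight at 4 °C**. Your ranking depends most on this step, which should quiet the control without blocking capture.
3. Next morning, rinse in 1× PBS and allow 15 minutes in blank sample buffer at room temperature.
4. Rinse and take baselines in 0.001× PBS.
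5. Give each standard or supernatant 15 minutes at physiological ionic strength, and repeat the same rinse and readout.

Before using clone samples, challenge spare controls, with and without lysozyme treatment, with all your standards and with spent medium from untransfected cells. Treated controls should move no more than blanks do. If untreated ones also pass, you can omit the soak. Check that treated sensors still detect Fab and ignore unrelated proteins. Should lysozyme interfere, as it may with acidic analytes, choose another dilute protein that steadies the control and preserves the response.

Then plot each electrode's own shift, making sure the concentration trend belongs to the sensor. Count Fab as detected only beyond three standard deviations below the mean of protein-exposed controls. Subtract, convert with a new standard curve, and rank.

This treatment has been tried on few surfaces, and complex samples can still move a treated control. Remeasure any clone whose control moves before you select it.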